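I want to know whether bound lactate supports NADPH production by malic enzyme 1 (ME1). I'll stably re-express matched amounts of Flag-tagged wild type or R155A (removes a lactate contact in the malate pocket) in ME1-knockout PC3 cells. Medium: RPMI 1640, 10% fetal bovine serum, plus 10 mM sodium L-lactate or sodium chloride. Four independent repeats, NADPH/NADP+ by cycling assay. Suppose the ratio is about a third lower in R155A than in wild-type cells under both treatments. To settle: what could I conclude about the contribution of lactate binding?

If I credited this drop to lactate binding and turned out to be wrong, what would my controls have missed? Matched Flag signals tell me that the proteins are equally abundant, but they say nothing about whether both can turn over malate. R155 lies in the malate pocket, and an arginine that holds lactate's carboxylate is very likely to hold the corresponding carboxylate of malate. Replacing it with alanine should therefore weaken substrate binding or catalysis whether or not lactate is present. Since ME1 can be a substantial source of cytosolic NADPH, a badly impaired enzyme could plausibly account for the whole one-third decrease.

The equal deficit under both treatments fits that explanation, because added lactate does nothing to widen the gap. I could argue that lactate from serum and glycolysis already saturates the site in the sodium chloride wells. That is possible, as those cells are far from lactate-free, but it only means that both explanations predict the same result. I also notice that lactate occupying the substrate pocket would more naturally compete with malate than help its turnover.

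I could conclude that R155 is needed to maintain the normal NADPH/NADP+ ratio, most likely through its role in catalysis, but I could not assign any of the effect to lactate binding. I would purify both proteins and measure NADPH formation across malate concentrations, with and without lactate, and add empty-vector and catalytically dead cell lines for comparison. The mutant only tests lactate's contribution if it loses lactate binding while keeping normal lactate-free kinetics.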